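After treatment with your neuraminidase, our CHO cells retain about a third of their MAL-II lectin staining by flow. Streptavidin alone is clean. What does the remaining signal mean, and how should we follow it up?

The likeliest explanation is incomplete removal of sialic acid, although MAL-II also binds some sulfated glycans that neuraminidase leaves intact. Clean streptavidin rules out the detection reagent, but not background from the lectin, so a third of the signal needn't mean a third of the sialic acid remains.

First, compare your current treatment with three times the enzyme, for one and two hours at 37 °C, on well-washed cells without serum. Check the datasheet for pH, calcium requirement and activity on alpha-2,3 linkages. Then keep the cells cold and stain promptly to limit the return of sialylated proteins. If the signal falls further, digestion was limiting. Increased peanut agglutinin staining confirms that the enzyme is working, though not that it has finished.

Gate on live singlets, since dead cells expose internal glycans, and titrate the lectin over roughly 1 to 10 µg/mL, since excess raises background.

If the signal plateaus, the most informative control is Lec2 CHO cells, which have very little surface sialic acid. Similar staining on Lec2 suggests that you've reached the lectin's background and can use that as your baseline. Much lower staining points to resistant or inaccessible sialic acids, so try a broad-specificity neuraminidase from another source, such as Arthrobacter ureafaciens.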